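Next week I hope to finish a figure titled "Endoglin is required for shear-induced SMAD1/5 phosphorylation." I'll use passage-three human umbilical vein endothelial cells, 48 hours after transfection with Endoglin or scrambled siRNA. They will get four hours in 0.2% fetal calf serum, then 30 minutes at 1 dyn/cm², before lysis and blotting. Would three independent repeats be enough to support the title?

Add runs in full medium, harvested at 30 minutes and 24 hours, before worrying about repeats. Give both siRNA groups 20% serum and 50 µg/mL endothelial cell growth supplement throughout shear.

Your starved knockdown cells should give a fainter band. In full medium, though, expect no discernible difference at the first harvest and a much stronger knockdown band at the second. Repeating the starved experiment will never expose that.

If your blots follow this pattern, show all three conditions and restrict "required" to the acute response in low serum.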